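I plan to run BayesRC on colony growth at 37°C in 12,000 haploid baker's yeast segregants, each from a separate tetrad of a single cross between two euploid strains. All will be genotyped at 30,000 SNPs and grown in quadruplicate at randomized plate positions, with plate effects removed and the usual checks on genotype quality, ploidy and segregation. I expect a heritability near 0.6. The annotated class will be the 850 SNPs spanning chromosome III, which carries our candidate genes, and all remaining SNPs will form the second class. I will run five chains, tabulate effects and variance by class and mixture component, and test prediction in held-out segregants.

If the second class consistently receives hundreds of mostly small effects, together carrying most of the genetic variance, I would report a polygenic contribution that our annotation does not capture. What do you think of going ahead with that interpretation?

Chromosome III holds about three percent of your markers, so the second class could carry most of the variance even if your candidates were unusually important. Your claim allows for that. What needs thought is whether the remainder is really polygenic.

In a single cross, long linked blocks can let one locus spread its effect over many SNPs. But your markers are about 400 bases apart, and yeast recombines at roughly one percent per three kilobases, so 12,000 segregants give you around fifteen recombinants between typical neighbors. A locus explaining one percent of the variance should stand about ten standard errors clear of zero and map to something like ten kilobases. The model may trade it among nearby SNPs, but I would not expect a few strong loci to dissolve into hundreds of weak effects.

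Could chromosome III be leaking into the other class? You have annotated the whole chromosome, so there are no linked flanking markers to take its signal. Other chromosomes assort independently, and with one spore per tetrad, chance correlations should be only about 0.01. That is far too little. Your ploidy and segregation checks cover the main biological exceptions, while randomized positions make plate effects an unlikely source of genetic signal.

The number of tiny effects is less secure. With the usual mixture settings, the smallest nonzero component corresponds to about one ten-thousandth of the genetic variance per SNP, which even your panel cannot resolve individually. Its membership will partly reflect the prior. Still, five hundred such effects amount to only about five percent of the genetic variance. Your planned table by component will therefore show plainly whether small and moderate effects carry real weight or merely accompany a few major loci. Agreement among chains and prediction in held-out segregants will show whether the fit is stable and useful.

So yes, go ahead. If the smaller effects carry the variance as you describe, I would be confident reporting a polygenic contribution outside your annotation, for growth at 37°C in this cross.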